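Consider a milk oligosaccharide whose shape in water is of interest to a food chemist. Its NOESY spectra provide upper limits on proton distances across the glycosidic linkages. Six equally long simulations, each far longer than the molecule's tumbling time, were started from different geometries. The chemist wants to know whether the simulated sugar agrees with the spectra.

Scoring each simulation separately overstates violations when runs occupy different conformations. To see why, note that each molecule contributes signal proportional to d^−6, where d is the proton separation. The spectrometer adds these contributions. A run with effective distance r = [mean(d^−6)]^(−1/6) therefore contributes r^−6, and equally weighted runs together give R = [mean(r^−6)]^(−1/6). Short distances dominate, so one run can supply a contact for all six.

Only now calculate max(0, R − limit) and average over all restraints. Recheck assignments wherever large violations share a residue, and drop each run in turn, since these populations may be unconverged.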